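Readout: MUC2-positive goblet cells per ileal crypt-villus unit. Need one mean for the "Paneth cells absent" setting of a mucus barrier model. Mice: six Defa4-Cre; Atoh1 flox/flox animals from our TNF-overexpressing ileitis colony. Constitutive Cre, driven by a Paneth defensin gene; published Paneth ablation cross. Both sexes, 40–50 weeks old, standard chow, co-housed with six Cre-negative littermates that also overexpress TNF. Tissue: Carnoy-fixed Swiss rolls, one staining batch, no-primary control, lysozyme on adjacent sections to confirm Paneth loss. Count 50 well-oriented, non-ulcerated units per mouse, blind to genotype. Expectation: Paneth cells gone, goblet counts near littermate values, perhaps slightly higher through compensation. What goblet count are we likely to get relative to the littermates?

I need to work out where Atoh1 will be missing by 40–50 weeks. If deletion stays within Paneth cells, goblet production should continue, perhaps with some compensation. Co-housed TNF littermates cover the shared inflammatory background, while Carnoy fixation, one staining batch and blind counting leave little room for a technical difference between genotypes.

But will the deletion stay there? Defa4 determines where Cre acts, yet every descendant inherits the deleted gene. Paneth cells and their precursors can revert to stem cells during injury, and these mice have months of ileitis. Losing Atoh1 may itself loosen their secretory commitment. A resulting stem cell could make enterocytes but no goblet cells, because those also require Atoh1. Successful Paneth ablation in this cross doesn't establish specificity in old, inflamed animals.

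Could such rare events matter? Villus goblet cells turn over in days, and a stem clone can take over a crypt in weeks, whereas I have about 300 days for clones to accumulate. For illustration, one lasting takeover per thousand crypts per day would convert about a quarter of crypts, and five would convert nearly 80%. I don't know the rate, and mutant clones might compete poorly, but even a low rate could outweigh slight compensation. Converted crypts cannot compensate at all, and Cre-negative littermates retain Atoh1 however much they regenerate.

Would my checks catch this? Lysozyme would be absent either way. Converted epithelium can be intact and well oriented, so excluding ulcers won't remove it. Averaging 50 units would simply blend depleted and spared regions.

I therefore expect goblet counts below littermate values, possibly far below, with patches of goblet-free crypts supplying depleted villi. I'll keep the counts unit by unit and stain an adjacent section for chromogranin A, since enteroendocrine loss in the same patches would point to failure of the whole secretory lineage. I won't use this cohort's mean for the "Paneth cells absent" setting, because it is likely to include direct loss of goblet cell production.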